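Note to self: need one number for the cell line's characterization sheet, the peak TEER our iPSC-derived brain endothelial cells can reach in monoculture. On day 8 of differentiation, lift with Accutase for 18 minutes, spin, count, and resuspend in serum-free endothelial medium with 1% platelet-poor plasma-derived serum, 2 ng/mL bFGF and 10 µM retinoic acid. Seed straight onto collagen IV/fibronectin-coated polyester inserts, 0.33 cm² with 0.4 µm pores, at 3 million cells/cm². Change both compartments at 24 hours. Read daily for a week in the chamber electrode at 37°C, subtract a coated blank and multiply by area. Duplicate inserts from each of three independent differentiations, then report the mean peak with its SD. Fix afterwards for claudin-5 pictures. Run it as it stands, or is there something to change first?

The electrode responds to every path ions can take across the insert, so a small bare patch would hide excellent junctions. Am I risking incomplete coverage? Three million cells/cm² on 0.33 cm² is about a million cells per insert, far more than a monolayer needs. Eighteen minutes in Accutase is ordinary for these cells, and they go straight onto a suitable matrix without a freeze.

Does having enough cells mean that they will seal well? The surplus makes bare patches unlikely, but it says nothing about the condition of the cells that attach just after dissociation. A ROCK inhibitor helps dissociated cells attach and spread, and my medium has none. I can't tell by thinking about it whether fresh cells need that help, and the cell count alone would have reassured me.

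The answer is an empirical one, though the experimental evidence so far is thin. Fresh iPSC-derived brain endothelium plated without the inhibitor can cover the filter completely and still reach only around half the resistance it would with it. The reading looks respectable and junction staining looks normal, so neither my electrode nor my claudin-5 pictures would alert me. I don't know the exact penalty in our line, though splitting one suspension between treated and untreated inserts would show it.

I want the peak the cells can reach, so I'll resuspend and seed them with 10 µM Y-27632, then switch both compartments to inhibitor-free medium at 24 hours. The density, blank correction and daily readings at 37°C can stay. I'll average the duplicates within each differentiation and report the mean and SD of the three peaks, noting the treatment on the sheet.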